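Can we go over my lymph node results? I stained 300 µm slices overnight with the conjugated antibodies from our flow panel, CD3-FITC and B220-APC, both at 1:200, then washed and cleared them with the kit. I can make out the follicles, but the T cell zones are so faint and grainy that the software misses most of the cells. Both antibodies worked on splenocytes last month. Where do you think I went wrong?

My best bet is the FITC. It is fairly dim, bleaches quickly and sits where tissue autofluorescence and scattering are strong, so a conjugate that works in flow can disappear in a thick slice. Check whether your kit contains iohexol (Histodenz) or a related iodinated contrast agent, as these further dim xanthene dyes such as FITC and Alexa Fluor 488. B220 has the advantage of being abundant and labelled in far red. I would move CD3 to Alexa Fluor 647 and B220 to Alexa Fluor 555 or 594.

Next comes incomplete staining, because one night at 1:200 is marginal for 300 µm of packed T cells. Try 1:50 to 1:100, aiming for 5 to 10 µg/mL, for three days with rocking at room temperature. Use about 300 µL per slice with 0.3% Triton X-100, serum and azide, then wash for a day.

The third possibility is fixation, assuming your splenocytes were stained live. Some CD3 clones bind fixed tissue poorly. For mouse, 17A2 is a reasonable choice, with gentle fixation in 1% paraformaldehyde overnight at 4°C.

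Look through your existing stack first. Crisp T cells at both cut faces with a dim middle indicate poor penetration, while steady fading with depth suggests an optical limit. If even the surface is faint, stain a thin section of identically fixed node and image it before and after clearing. A drop implicates the kit, so try another medium. Ce3D is an option with the new dyes, but is rich in iohexol. If you keep FITC, try OPTIClear, whose lower iohexol content reduces the dimming without eliminating it. If the section starts faint, add a far-red secondary against the CD3 antibody's host, leaving B220 out. Clear membrane rings then point to inadequate brightness, whereas continued failure suggests epitope damage. In that case, fall back on an unconjugated CD3 antibody validated for fixed tissue, plus a secondary.

Hold off adjusting the software until you can see those rings by eye. Even well-stained T cells are hard to separate, so add a nuclear stain, collect 1 µm steps, segment the nuclei and score CD3 around each one.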